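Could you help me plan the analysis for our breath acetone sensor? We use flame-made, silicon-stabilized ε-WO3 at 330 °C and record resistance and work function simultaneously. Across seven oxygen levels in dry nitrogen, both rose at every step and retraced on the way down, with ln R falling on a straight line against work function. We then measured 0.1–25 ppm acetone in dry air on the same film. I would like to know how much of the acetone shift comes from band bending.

Use your oxygen series as the reference in the usual way. That becomes unsafe when resistance and work function relate non-monotonically, as they can on flame-made, undoped γ-WO3, possibly through molecular oxygen adsorption. Your film gave a reversible, rising, straight relation, which is what the calibration requires.

1. Collect the settled resistance R and work function φ at each gas step. Use the same averaging window for both channels, and estimate probe noise from a steady stretch of baseline.

2. Fit ln R against φ for all seven oxygen levels. If the slope is s, the reference factor is m_ref = 1/(s·kT). Use kT = 52 meV with φ in meV, and keep the measured factor even if it differs from one.

3. Express each acetone point relative to the preceding dry-air baseline, giving ln(R/R_air) and Δφ = φ − φ_air.

4. Convert resistance to band bending with qΔVs = m_ref·kT·ln(R/R_air). This is the quantity you asked for. A tenfold resistance drop corresponds to a barrier decrease of about 120 meV multiplied by m_ref.

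5. Obtain the electron affinity change from Δχ = Δφ − qΔVs. This assumes that the bulk Fermi position stays fixed, so state that assumption and confirm that the baseline recovers after exposure. Propagate the fit uncertainty and probe noise into both quantities.

6. Plot the acetone points over the oxygen line, with both referred to dry air. Agreement within error means that band bending is sufficient to explain the shift. If φ levels off while resistance keeps falling, check the noise floor and seek spectroscopic support before naming a cause, since charge entering subsurface states has also been proposed for this phase.

Report m_ref alongside the two contributions at each concentration, and record a fresh oxygen line whenever you change the phase or silicon content.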